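Fewer cells beneath a migration membrane seems to mean that fewer crossed. Yet in long assays, cells can cross and then fall into the well, so a drug that loosens attachment can pass for a migration inhibitor.

Serum metabolite signals can also mislead. They are weaker when proteins are precipitated without prior acidification, probably because bound metabolites are discarded with the protein. Both methods overlook target in their waste.

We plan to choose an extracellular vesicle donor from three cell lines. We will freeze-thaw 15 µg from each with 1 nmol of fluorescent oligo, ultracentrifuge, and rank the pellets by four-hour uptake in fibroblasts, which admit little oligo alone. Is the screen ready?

It ranks retained fractions, so losses can masquerade as poor performance.

| Case | Kept | Missed |
|---|---|---|
| Migration | Attached cells | Fallen cells |
| Serum | Extract | Probably bound metabolites |
| Screen | Pellet | Unrecovered cargo |

All three donors could look useless, and unequal recovery might reorder them.

One spin at this scale can eliminate nearly all vesicle-associated signal, probably by losing vesicles. Fallen cells can be counted, but here it is simpler to discard nothing. Without verified recovery, add each entire loading mixture to cells in a final 250 µL. Wash the cells, and rank donors by fluorescence above a 4 µM free-oligo control.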